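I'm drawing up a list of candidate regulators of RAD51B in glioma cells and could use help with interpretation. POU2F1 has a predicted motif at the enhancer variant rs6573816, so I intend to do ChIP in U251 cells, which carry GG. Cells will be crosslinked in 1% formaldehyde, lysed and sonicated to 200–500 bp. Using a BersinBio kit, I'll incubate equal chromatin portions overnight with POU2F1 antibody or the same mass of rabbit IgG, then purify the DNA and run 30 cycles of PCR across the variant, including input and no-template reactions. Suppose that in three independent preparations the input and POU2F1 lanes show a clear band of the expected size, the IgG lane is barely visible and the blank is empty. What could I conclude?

If this pattern appeared three times and POU2F1 nevertheless did not occupy the enhancer, the error would have to lie in something the controls cannot see. The blank excludes contaminated PCR reagents, and the input shows that the target amplifies. Equal chromatin and matched IgG account for DNA sticking to beads or to immunoglobulin generally. What remains is the behaviour of this particular antibody.

It might carry down chromatin indiscriminately, in which case almost any locus would give a band. To turn a barely visible product into a clear one, it would need to recover roughly severalfold more background than IgG in every preparation. That is possible, but the weak IgG lane shows that the washes work and that 30 cycles have not brought all samples to a plateau. Nothing described suggests an unusually sticky antibody, so real enrichment is more likely. Amplifying a motif-free region from the same eluates would check this cheaply.

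Alternatively, the antibody might recognise another POU protein, since glioma cells can express relatives that bind similar motifs. This would require a shared epitope, which is a modest concern for a ChIP-validated antibody raised outside the conserved POU domain. It justifies checking the immunogen, but does not undermine a candidate listing.

The reasonable conclusion is that POU2F1 associates with chromatin around rs6573816 in U251 cells and belongs on the list. The evidence is qualitative and locates it to within a few hundred base pairs, either bound directly or through a partner. It does not show that binding depends on the predicted motif, that G is preferred over the other allele, or that RAD51B expression is affected. The most useful next step is POU2F1 knockdown followed by ChIP-qPCR and measurement of RAD51B RNA, with allele-swapped reporters or edited cells if the variant itself is of interest.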